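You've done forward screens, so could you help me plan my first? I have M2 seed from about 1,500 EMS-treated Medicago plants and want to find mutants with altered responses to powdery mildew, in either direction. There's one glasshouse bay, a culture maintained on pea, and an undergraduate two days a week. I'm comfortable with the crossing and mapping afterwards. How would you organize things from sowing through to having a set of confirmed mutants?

I'd screen about 12 seedlings per M2 family in rolling batches, keep anything unusual, and confirm it in the M3. First, though, test your parent line with the pea isolate, because Medicago accessions differ greatly. A resistant parent will mainly reveal susceptible mutants, while screening both ways needs intermediate disease. Use that pilot to set the dose and scoring days.

- Sow about 100 families every two weeks, if the bay holds two overlapping batches of 1,200 plants. That takes seven to eight months. Twelve seedlings give a 97% chance of including a recessive segregating at one in four, or 80% at one in eight from a chimeric M1. If the seed is pooled, screen similar numbers and track the pools.
- Scarify, chill imbibed seed for two or three days, and plant into cell trays, each with the parent and a susceptible check. Sowing and labelling suit the undergraduate's days.
- Infect fresh peas weekly, ideally elsewhere, to supply young spores. Keep sulphur and mildew fungicides out of the bay.
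- Inoculate at two to three weeks using a settling tower, starting around 5 to 10 conidia per square millimetre, checked on a slide.
- Score around day seven for early or heavy mildew and day 14 for little or none, recording necrosis separately. Reinoculate clean plants, since many will be escapes.
- Pot up candidates, treat with fungicide and let them self. Keep siblings of weak plants so sterile mutants can be recovered through heterozygotes.
- Retest 12 to 20 M3 plants per candidate in two randomized, blind experiments. Include uninoculated plants to catch spontaneous lesions, and stain leaves to see which infection stage changes. A light dose may delay necrosis and hide resistance that comes with it, though this is uncertain in Medicago. Before dropping a candidate that yellows or browns late, also try about 100 conidia per square millimetre, comparing sporulation per leaf area with the parent a few days after lesions appear.

I'd call a mutant confirmed when both retests agree, treating those from one family or pool as a single event until shown otherwise. If you can't keep seedlings clean before inoculation, raise them elsewhere and screen detached leaflets on water agar, which takes more handling but protects your seed plants.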